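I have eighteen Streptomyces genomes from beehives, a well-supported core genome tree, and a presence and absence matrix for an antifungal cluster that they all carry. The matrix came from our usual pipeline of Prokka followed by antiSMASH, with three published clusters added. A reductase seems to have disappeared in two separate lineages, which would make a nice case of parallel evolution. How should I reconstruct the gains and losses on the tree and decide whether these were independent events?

Rebuild the matrix before fitting anything, because the reconstruction will treat every zero as biology. Unless told otherwise, Prokka deletes a coding sequence that overlaps a predicted RNA, including an unconvincing tRNA on the reverse strand. antiSMASH does not call genes again on annotated records. Similar DNA can attract the same tRNA prediction in separate lineages, so this could imitate parallel loss.

1. Give antiSMASH all eighteen assemblies without annotations, one at a time:

   `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir hive01 hive01.fasta`

2. Do likewise for the published clusters wherever their DNA is available, as their annotations could lack the same gene. Carry over the curated names and functions.

3. Define the matrix rows from protein similarity and gene order. Map your old locus tags on by position and strand, and highlight calls that differ between the pipelines.

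4. Query every remaining absence with tblastn. Also examine the reductase's expected position in the old annotation. A lone tRNA in a stretch long enough for the gene should send you to Prokka's log, or to a rerun with `--cdsrnaolap`.

5. Judge any conflict. An unbroken frame with close homologues at that site argues for the reductase. The tRNA is questionable if it runs antisense within the frame, pairs poorly in its stems, and has more typical counterparts elsewhere in the genome.

6. Classify each cell as present, present with an annotation conflict, disrupted, absent, or unresolved because the contig ends too soon. Code the first two as 1, absence as 0, and unresolved cells as missing data. Track disruptions separately.

7. Now reconstruct ancestral states by parsimony or a two-state likelihood model. If both losses survive, compare their deletion boundaries, since different boundaries support independent events.

There is little evidence on how frequent this artefact is, so your losses may well be real. If the reductase does return, that establishes its presence but leaves its activity untested.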